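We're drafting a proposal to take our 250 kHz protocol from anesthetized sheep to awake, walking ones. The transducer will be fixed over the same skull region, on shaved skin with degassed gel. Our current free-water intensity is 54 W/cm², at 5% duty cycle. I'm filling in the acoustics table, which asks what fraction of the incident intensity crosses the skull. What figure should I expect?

Trapped air often spoils such estimates, but shaving and degassed gel take care of it. You are also carrying a number from unconscious to conscious animals, which misleads when that number depends on how they respond. Tolerated intensity is one such number. Most awake sheep shake their heads at your present output, for an unknown reason, and end up near a third of it.

Your entry, though, is a ratio set by bone, frequency and beam path. The sheep may well react, but lowering the output would scale the incident and transmitted intensities together.

Use the ordinary estimate for sheep at 250 kHz, and enter about 0.26. It needs no correction for wakefulness.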